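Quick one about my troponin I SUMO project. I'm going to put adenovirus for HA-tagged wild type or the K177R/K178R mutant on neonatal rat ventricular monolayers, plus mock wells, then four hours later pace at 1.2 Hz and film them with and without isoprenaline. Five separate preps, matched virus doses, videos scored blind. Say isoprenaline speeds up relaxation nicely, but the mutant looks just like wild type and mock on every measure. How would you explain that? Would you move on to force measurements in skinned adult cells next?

Let's start with what the virus has done by four hours. It must enter, reach the nucleus and be transcribed, so tagged protein is only beginning to appear. That protein must then replace troponin I already in the thin filaments, which turns over with a half-life of roughly three days. Even with instant expression, we would estimate only about 4% replacement, and realistically less. We would probably need tens of percent to see a change on video.

Could the HA tag itself keep the protein out? Small terminal tags are generally tolerated, and adenoviral troponin I incorporates well given days, so timing is the much bigger obstacle. Matching virus doses balances any capsid effects but tells us nothing about incorporation.

What about isoprenaline and pacing? Besides promoting troponin I phosphorylation, isoprenaline speeds calcium uptake through phospholamban, and it may drive beating faster than 1.2 Hz. These neonatal cells also contain much slow skeletal troponin I, which lacks the cardiac PKA sites. Faster relaxation therefore doesn't show that our construct is working.

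So we'd explain the match by all three groups still contracting with endogenous troponin I, leaving the mutation untested. We shouldn't move to skinned adult cells on that basis. Let's repeat at 48–72 hours, confirm pacing capture, look for striated HA staining, and blot the myofilament fraction for tagged versus endogenous protein, including the slow skeletal isoform. Once replacement is substantial and similar for both constructs, force–calcium measurements make sense, even if the videos still match.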